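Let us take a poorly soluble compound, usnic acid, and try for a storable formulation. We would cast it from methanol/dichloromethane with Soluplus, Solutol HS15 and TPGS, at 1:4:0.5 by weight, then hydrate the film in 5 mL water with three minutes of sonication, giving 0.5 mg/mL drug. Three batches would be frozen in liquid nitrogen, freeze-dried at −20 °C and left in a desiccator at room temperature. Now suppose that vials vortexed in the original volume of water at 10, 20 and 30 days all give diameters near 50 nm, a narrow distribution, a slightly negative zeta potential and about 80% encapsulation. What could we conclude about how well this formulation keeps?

Let's start with what is in the vial. We have 2.5 mg of drug, with about 2 mg encapsulated and 0.5 mg unaccounted for by the micelles. Reading 1:4:0.5 as the excipient ratio, we don't know the total carrier, but even a tenfold excess gives 5 mg/mL. Critical micelle concentrations are roughly 0.01 mg/mL for Soluplus and a few tenths at most for the others, so restoring the original volume leaves us comfortably able to form micelles.

Could freezing and drying collapse or aggregate them? They may well lose their structure, especially with soft, waxy Solutol present. But these particles self-assemble, so we need them to re-form, and they need not survive intact. Lasting aggregation would be conspicuous: a particle twice as wide scatters roughly 64 times as much light. A narrow distribution near 50 nm argues strongly against it. We would need a pre-drying measurement to call the particles unchanged, but not to call them stable between days 10 and 30.

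Could the drug crystallise while empty micelles re-form? Here we set weeks available for crystal growth against seconds of vortexing to dissolve it again. Usnic acid dissolves poorly and slowly in water, so substantial crystallisation should lower encapsulation. Each ten percentage points is 0.25 mg, which is readily measurable. Provided we remove crystals and compare micellar drug with the amount originally added, a steady 80% rules out much progressive loss. The other 20%, or 0.1 mg/mL, may include precipitate, but that fraction isn't growing.

We can conclude that the dried formulation keeps physically for at least 30 days in a room-temperature desiccator, reconstituting to small, uniform micelles with consistent loading. That does not establish a longer shelf life, tolerance of humidity or stability after reconstitution. To claim chemical stability too, we would want an HPLC assay that separates usnic acid from its degradation products.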